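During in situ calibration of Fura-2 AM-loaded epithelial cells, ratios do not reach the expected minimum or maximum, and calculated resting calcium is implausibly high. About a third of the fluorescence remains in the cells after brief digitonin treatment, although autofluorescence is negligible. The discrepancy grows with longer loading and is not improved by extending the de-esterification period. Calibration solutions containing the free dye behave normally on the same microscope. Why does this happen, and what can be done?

The likely cause is compartmentalisation. Some AM ester enters organelles and is cleaved there, which explains why it survives digitonin, accumulates with loading time and ignores longer de-esterification. Dye in calcium-rich stores raises the resting ratio and equilibrates poorly during calibration, compressing the range.

Load at room temperature with 1 to 2 µM for 15 to 30 minutes, and image promptly. Probenecid at 1 to 2.5 mM can reduce transport into organelles. Repeat the digitonin test, aiming for under about 10 to 15% retention at the calcium-insensitive wavelength near 360 nm. Subsequent release by Triton confirms trapping.

Then recalibrate, allowing ionomycin time to reach both plateaus. If trapping persists, introduce Fura-2 salt or dextran by microinjection or electroporation, or report ratio changes without converting to concentrations.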